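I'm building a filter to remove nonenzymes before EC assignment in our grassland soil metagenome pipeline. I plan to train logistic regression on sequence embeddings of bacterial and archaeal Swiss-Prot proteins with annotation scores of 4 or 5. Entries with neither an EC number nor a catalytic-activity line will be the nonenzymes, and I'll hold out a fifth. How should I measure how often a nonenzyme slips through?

Your nonenzymes are defined by two empty fields. Among microbial Swiss-Prot entries chosen this way, even high-scoring ones, only about 60% have support for a noncatalytic role, and around one in twenty has explicit catalytic annotations today.

With predictions hidden, review each held-out negative's current name, family, EC and reaction annotations, catalytic Gene Ontology terms and cautions. Screen first for inhibitors, pseudoenzymes and noncatalytic subunits. Then assign enzyme (explicit catalytic annotation), likely enzyme (strongly suggestive annotation), nonenzyme (supported noncatalytic role, no catalytic evidence) or uncertain.

Report each grade's size and mean predicted probability. Compare the fraction passing your filter with and without the two enzyme grades. A material drop shows dependence on doubtful labels, although the lower figure isn't a corrected rate. Expect supported nonenzymes to average lowest and explicitly catalytic entries highest.

Why that order? Probably the model recognises real enzymes, but inactive relatives could fool both annotations and embeddings. You needn't settle that to proceed. Grade the negatives either way, and report positive calls among proteins lacking enzyme annotation.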